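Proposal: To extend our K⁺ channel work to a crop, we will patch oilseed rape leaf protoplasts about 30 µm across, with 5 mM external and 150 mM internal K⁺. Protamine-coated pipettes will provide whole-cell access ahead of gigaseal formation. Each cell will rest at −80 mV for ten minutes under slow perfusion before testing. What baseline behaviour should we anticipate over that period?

Review: The word "rest" assumes that the waiting period does nothing to the specimen. Yet an imposed condition acts for as long as it is applied, and experience with fully sealed cells cannot vouch for its effect on those still sealing.

One might expect the baseline at −80 mV to shrink as the seal tightens. I suspect it may do the opposite. When Arabidopsis leaf protoplasts open without a gigaseal, negative holding often drives the inward current steadily larger until the cell fails. This rests on one group's experience and has no known mechanism, so it may not extend to rape. If it does, a usable crop preparation could be dismissed as too fragile.

The Arabidopsis remedy is a 0 mV command, at which K⁺ channels stay open but the current usually declines to a plateau within ten minutes. Please compare drift and survival at 0 and −80 mV in pilot cells, checking input resistance with small steps. A shared problem should appear as growing current and earlier losses at −80 mV. In that case, set 0 mV before contact, keep it throughout settling, and restore it for 20–30 seconds between sweeps.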